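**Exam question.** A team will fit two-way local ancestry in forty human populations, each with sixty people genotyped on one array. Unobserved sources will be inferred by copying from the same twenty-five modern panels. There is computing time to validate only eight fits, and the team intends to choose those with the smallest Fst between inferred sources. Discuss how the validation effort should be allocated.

**Model answer.** Uneven sampling is the obvious reason for some fits to be weaker, but sample size and array are identical throughout.

More important is that difficulty is being scored on the targets, while the classifier learns from proxies. However far apart two targets lie, a proxy midway between them offers little help. The proxies here are the modern panels, so divergent sources with uninformative donors will probably be poorly resolved, yet escape validation.

Source Fst can be almost uncorrelated with expected accuracy across real populations. Rst, which measures how differently the panels relate to the two sources, is modestly informative and helps flag overconfident fits. The team should reconstruct sources from each segment's most probable ancestry, setting aside fits with almost no minor source. For each panel, it should divide the squared difference between its Fst values to the two sources by their mean, then average across panels. The eight lowest scorers should receive independent dating and simulations with the true sources excluded from the donors.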